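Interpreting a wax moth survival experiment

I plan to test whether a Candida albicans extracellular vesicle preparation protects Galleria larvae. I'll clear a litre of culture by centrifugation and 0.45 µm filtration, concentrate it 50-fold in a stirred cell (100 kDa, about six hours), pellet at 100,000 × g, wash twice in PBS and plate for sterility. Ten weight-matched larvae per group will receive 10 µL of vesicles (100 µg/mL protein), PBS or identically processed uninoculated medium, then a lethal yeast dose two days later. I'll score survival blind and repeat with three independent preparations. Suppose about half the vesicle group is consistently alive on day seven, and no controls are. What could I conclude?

You could conclude that pretreatment with your vesicle preparation, at 1 µg of protein per larva, reproducibly gives partial protection against a lethal C. albicans challenge two days later.

The effect would be large. Roughly 15 of 30 survivors against none of 30 in each control group is far beyond plausible chance, and agreement across three preparations rules out one lucky batch. Show Kaplan–Meier curves for each run, compare groups with a log-rank test stratified by run, and report day-seven survival with confidence intervals.

The main alternative to consider is that larvae can be primed by a needle wound or by material picked up from the medium and equipment. Six hours of concentration followed by pelleting could enrich such material. However, the uninoculated medium went through the same steps, and those larvae received the same injections and all died. That background therefore cannot account for the survival, which depends on something the fungus contributed. Filtration and clean sterility plates also make priming by live yeast very unlikely, while weight matching and blind scoring guard against biased comparisons.

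The two-day interval fits priming of innate defences, although survival alone does not identify the mechanism or the active component of the preparation. Those are questions for follow-up work, and the protection stands without them: about half the pretreated larvae survived for seven days after a dose that killed every control.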